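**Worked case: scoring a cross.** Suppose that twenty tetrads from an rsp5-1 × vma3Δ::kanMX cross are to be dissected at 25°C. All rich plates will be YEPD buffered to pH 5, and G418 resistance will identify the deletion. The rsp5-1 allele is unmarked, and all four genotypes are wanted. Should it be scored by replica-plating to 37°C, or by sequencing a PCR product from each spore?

Replica-plating infers a genotype from a conditional phenotype, here on a medium adopted for the other parent. Such an inference is reliable only where the phenotype is expressed, and a change of recipe can conceal it.

In this cross, rsp5-1 single mutants would be liable to pass as wild type. Clear heat sensitivity would turn up only among G418-resistant spores, falsely suggesting linkage or distorted segregation.

The reason is that pH 5 YEPD permits rsp5-1 to grow at 37°C, whereas rsp5-1 with a vma deletion grows very poorly. The same unexplained pattern holds for glc7-12. Choose sequencing, and confirm that the allele segregates 2:2 in complete tetrads. To cross-check the G418-sensitive spores by growth, pour unbuffered YEPD and test them at 25°C and 37°C beside wild type and the rsp5-1 parent.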